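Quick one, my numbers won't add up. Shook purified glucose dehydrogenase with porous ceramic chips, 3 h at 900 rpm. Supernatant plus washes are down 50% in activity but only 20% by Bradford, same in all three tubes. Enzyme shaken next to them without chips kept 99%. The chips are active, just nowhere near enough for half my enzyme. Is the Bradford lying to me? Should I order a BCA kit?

The Bradford is probably right, so hold off on the BCA kit. Most likely about 20% of your enzyme bound, and another 30% or so is still in solution but inactive, where Bradford counts it anyway. Your control shows that shaking alone is harmless, but ceramic chips at 900 rpm act like a small mill, and repeated surface contact may unfold the enzyme or separate its subunits, though the mechanism is uncertain. The chips would then hold only a fifth of your enzyme, with pore diffusion lowering its apparent activity further.

The other real candidate is that the ceramic changes the buffer. Some ceramics raise the pH or release metal ions, and the common Bacillus enzyme dissociates at alkaline pH, especially in low salt. Check the supernatant pH today. Then compare enzyme with chips at 900 rpm, enzyme with chips given only an occasional inversion, and enzyme in buffer previously shaken with chips and spun clear. Follow activity and protein over three hours. If units per mg fall only at 900 rpm, it's the agitation. If they fall in the conditioned buffer, wash the chips thoroughly and equilibrate them in stronger buffer until the pH holds. If they fall in both tubes with chips but not the third, blame the surface itself.

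To check the Bradford, spin your samples hard, since ceramic fines scatter light and inflate the reading. Then read a known amount of your enzyme in that conditioned buffer against a matching blank. Look for precipitated protein too, which would count as bound.

For the next batch, I'd use prewashed chips at pH 6.5 to 7 with about 0.2 M NaCl, rocked gently enough that the liquid moves and the chips don't. Wetting them under vacuum first gets air out of the pores. Compare activity per gram before settling on a speed, since faster mixing can still give more active chips. If the bare surface proves harmful, aminosilanize it and couple with glutaraldehyde, or switch to an agarose carrier. Report bound protein and directly measured chip activity, because activity lost from solution overstates your binding. For effectiveness, divide the chips' units per mg of bound protein by the starting enzyme's units per mg.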